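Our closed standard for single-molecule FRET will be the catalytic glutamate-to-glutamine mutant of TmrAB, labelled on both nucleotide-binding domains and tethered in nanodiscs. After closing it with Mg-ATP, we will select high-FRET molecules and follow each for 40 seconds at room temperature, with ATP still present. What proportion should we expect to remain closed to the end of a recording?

This design suppresses one cause of opening, hydrolysis, and such designs disappoint when another cause produces the same event about as quickly. That happens in bovine MRP1, where the equivalent mutant slips open by reversing closure and lasts about 30 seconds, no longer than wild type. For an uncharacterised transporter, I would want occupancy and dwell times for both the mutant and vanadate-treated wild type.

However, the problem requires a fast second exit, and mutant TmrAB in nanodiscs lacks one. Its closed half-life, judged by nucleotide release, is about 24 minutes even at 45°C, which is a measure of persistence itself. Your recording spans one thirty-sixth of that, and cooling should slow opening further, so expect roughly 98% or more of the selected molecules to stay closed, although some will lose their dyes sooner. The mutant is a suitable standard, and I recommend proceeding as written.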